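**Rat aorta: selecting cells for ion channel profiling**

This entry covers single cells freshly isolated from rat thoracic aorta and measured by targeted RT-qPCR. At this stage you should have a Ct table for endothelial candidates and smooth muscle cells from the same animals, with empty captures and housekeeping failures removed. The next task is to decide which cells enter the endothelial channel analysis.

1. Compare Myh11 levels between candidates and smooth muscle before discarding anything. Aortic endothelium can be faintly positive throughout, so insisting on absence may remove it all. The evidence is sparse and comes from mice, so plot your own values.
2. If faint signal is general, split at the midpoint of the two median Cts, but only within a clear gap. Keep Cdh5-positive cells on the weak or undetected side, since muscle-strength signal suggests contamination. Flag overlaps.
3. Verify that Adgrf5 and Adgrl4 are expressed and that Lgr6 and Mrgprf are low against your rat smooth muscle, because Myh11 alone cannot settle identity.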